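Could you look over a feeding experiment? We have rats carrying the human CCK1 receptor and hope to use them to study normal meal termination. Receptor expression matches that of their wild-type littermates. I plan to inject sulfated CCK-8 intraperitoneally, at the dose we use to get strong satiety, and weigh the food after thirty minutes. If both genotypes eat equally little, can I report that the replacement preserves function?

You could end up certifying rats that barely respond to the CCK released by a meal. A strongly satiating injection can push both a normal and an insensitive receptor to the same ceiling, and using a natural ligand does not prevent this.

First titrate CCK-8 in wild-type littermates in threefold steps. Take the smallest dose that reliably reduces intake, then test both genotypes with vehicle, that dose and a fivefold higher one. Express intake relative to each rat's baseline and test the genotype-by-dose interaction. Separate significance tests cannot establish a difference.

If the humanized rats fall short at the lower dose and catch up at the higher, they have lost sensitivity. If neither works, try a potent synthetic agonist and examine receptor trafficking. Raise the lower dose if littermates miss it, and reduce it if all responses are maximal.

I cannot say whether this receptor has any deficit, and doses do not transfer between receptors. Concentration-response curves in cells at matched expression would give you an independent check.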